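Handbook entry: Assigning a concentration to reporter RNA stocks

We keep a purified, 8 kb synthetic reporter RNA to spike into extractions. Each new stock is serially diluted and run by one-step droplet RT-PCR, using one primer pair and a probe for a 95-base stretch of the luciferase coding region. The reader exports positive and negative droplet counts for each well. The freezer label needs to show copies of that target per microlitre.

Use ordinary droplet counting for these stocks.

1. Confirm what is being counted. Long RNA needs special care when several regions must appear in one droplet to establish that a molecule is intact. Any region missed during reverse transcription then makes a whole molecule look broken. This assay has one amplicon, so there is no connection between regions to lose, and no linkage analysis is needed.
2. Keep the usual one-step reaction, because the cDNA only has to cover the short target.
3. Inspect the no-template and no-reverse-transcriptase wells, which reveal contamination and leftover template DNA.
4. Choose wells with plenty of clearly separated positive and negative droplets. Calculate copies per droplet as −ln(1 − p), where p is the positive fraction. This allows for droplets holding several copies.
5. Divide by droplet volume in microlitres and multiply by all dilution factors, including dilution into the reaction, to recover the stock concentration.
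6. Label the tube in detectable target copies per microlitre, since the assay says nothing about length.

Reverse transcription performance varies between labs, so check recovery with a reference RNA of known concentration when setting up.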